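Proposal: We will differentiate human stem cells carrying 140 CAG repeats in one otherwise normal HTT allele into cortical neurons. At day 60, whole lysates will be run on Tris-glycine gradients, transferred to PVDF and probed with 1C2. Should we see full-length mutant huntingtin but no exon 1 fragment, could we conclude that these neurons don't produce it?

Review: This lets a large molecule serve as the positive control for a small one. Sharing a sequence doesn't make two species equally detectable, so one may vanish while the other looks excellent. Your full-length band could thus lend credibility to a false negative.

In knock-in mouse brain, 1C2 can fail on the exon 1 fragment despite its expansion, and PVDF can selectively lose it. The evidence is mixed across groups, and I can only suspect the same of human neurons.

Please add a parallel nitrocellulose blot with mEM48, titrated from 1:50, which detects soluble and aggregated fragment in mice. Retain the stacking region and include unexpanded neurons. Use repeat-matched exon 1 lysate to find the band, expected near 50 kDa here but possibly 100 kDa on Tris-acetate. If both blots are negative, report the fragment as undetected.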